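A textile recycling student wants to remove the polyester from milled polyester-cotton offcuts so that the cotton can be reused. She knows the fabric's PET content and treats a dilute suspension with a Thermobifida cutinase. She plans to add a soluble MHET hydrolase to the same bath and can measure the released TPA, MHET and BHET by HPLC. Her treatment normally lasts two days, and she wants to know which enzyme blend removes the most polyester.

Most people would first screen blends for one day and keep whichever leaves the least MHET.

**1. Why could that mislead her?**

Clearing dissolved MHET does not show that more fiber was digested. A free helper can hinder the cutinase even at low doses, while relief from MHET inhibition arrives late. One-day samples can thus get purer with dose as polyester removal falls, and an intermediate optimum may emerge only around day two.

**2. What should she measure instead?**

Holding cutinase constant, she should follow helper-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 at 12, 24, 36 and 48 hours. Conversion is the summed moles of the three products times 192.2 g/mol, divided by the starting PET mass, excluding cotton.

**3. How does she pick a blend?**

She divides each conversion by the helper-free value from the same hour and takes the highest quotient at 48 hours. If none exceeds one, she omits the helper. Evidence is mixed and fabric may behave differently from powder, so she verifies her choice with an independent dose series.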